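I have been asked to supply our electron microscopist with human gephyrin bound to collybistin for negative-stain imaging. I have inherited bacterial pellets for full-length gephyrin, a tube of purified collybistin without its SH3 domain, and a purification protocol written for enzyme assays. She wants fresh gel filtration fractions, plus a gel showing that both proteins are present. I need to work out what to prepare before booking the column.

The natural first move is to take the tidiest gephyrin peak, the trimer at an apparent 315 kDa, and add collybistin. That would probably leave me with no complex to image. Even without SH3, collybistin runs apart from trimers in plain buffer, likely because trimers suppress the E-domain dimerization that assembly needs. My most important decision therefore comes at the fraction collector.

First, I will keep the higher oligomers around 1.2 MDa as their own pool, alongside the trimers. I can check that they still bind the receptor loop, which would argue against denatured aggregate.

Second, I will dissolve dried brain lipids, Folch fraction I, in buffer containing 1% dodecyl maltoside (DDM).

Third, I will set up four mixtures, giving each pool collybistin with or without lipid. Each protein, and the lipid where present, goes in at about 17 µM. After 30 minutes on ice, I will centrifuge them.

Fourth, I will load the supernatants onto Superose 6 in reducing Tris at pH 7.5 with 150 mM NaCl, adding 0.01% DDM for samples containing micelles.

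Fifth, I will compare void peak heights and run gels of the void, free gephyrin and free collybistin fractions. For each protein, I will divide its void band intensity by its total across all three. I expect most complex from higher oligomers with lipid, and smaller, roughly similar amounts from lipid-free higher oligomers and from trimers with lipid.

Sixth, I will run each protein alone with the same micelles, because lipids move collybistin on their own. A mixture given DDM alone should show no enhancement.

These expectations come from limited work under one set of conditions, so the four mixtures will be my check for these constructs. I will hand over the best void fraction, explaining that its apparent size above 5 MDa establishes neither mass nor subunit ratio.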